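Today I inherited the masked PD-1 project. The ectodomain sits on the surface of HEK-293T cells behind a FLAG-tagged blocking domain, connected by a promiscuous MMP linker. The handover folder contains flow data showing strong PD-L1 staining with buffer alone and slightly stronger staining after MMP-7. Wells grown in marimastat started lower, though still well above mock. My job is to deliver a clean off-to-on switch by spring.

It's tempting to blame the mask for whatever survives marimastat, but that assumes the drug stops all cutting. These cells have MMP-2 and -11 plus membrane-bound MMP-15, -16 and -17. Near-total activation in culture is plausible, and so is leftover cleavage under inhibitor.

I'll blot undigested cells for PD-1 and FLAG, looking for a smaller band without the tag. I'll also swap in a 3C protease site, keeping linker length constant. If that version stains too, I do have a mask problem.

If it stays dark, I need cells missing all five MMPs. Spring leaves time to electroporate Cas9 with fifteen guides, three per gene, then sort single cells and sequence the five loci in each candidate. The clone I keep must display unmasked PD-1 at parental levels.

I don't know that every deletion is necessary, and reports from other labs are inconsistent, so my own controls must decide. After adjusting for expression, I'll accept the switch if (undigested − mock)/(unmasked − mock) is as low as for 3C and MMP-7 brings staining back to about the unmasked level.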